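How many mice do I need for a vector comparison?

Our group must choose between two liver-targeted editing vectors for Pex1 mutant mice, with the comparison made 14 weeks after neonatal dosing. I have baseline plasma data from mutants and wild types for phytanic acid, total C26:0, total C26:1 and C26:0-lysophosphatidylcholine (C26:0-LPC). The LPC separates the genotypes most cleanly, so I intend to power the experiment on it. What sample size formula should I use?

Best answer: Change the endpoint before calculating. Expect C26:0-LPC to stay near untreated levels with either vector, even in the liver itself. More mice will not help if the true difference is about zero.

Clean separation of genotypes makes a good diagnostic, but response to treatment depends on what feeds and drains the pool. LPC reflects phospholipid metabolism and possibly uncorrected tissues, so it can persist while total hepatic C26:0 recovers. Phytanic acid comes from food, and corrected liver can clear it. Use that, with a standardized diet. Plasma total C26:1 is a sensible secondary endpoint, whereas plasma total C26:0 moves only mildly.

Define rescue as (untreated − treated) / (untreated − wild type). Choose the smallest difference in rescue that would decide between vectors, and multiply it by the control gap to get Δ. For 80% power at a two-sided 5% level, you need approximately 16 × SD² / Δ² mice per arm.

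Include a lower dose, since both vectors might normalize phytanic acid, and save liver for editing, total fatty acids and bile acid intermediates. These expectations rest on one model, so confirm the response and SD in a pilot.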